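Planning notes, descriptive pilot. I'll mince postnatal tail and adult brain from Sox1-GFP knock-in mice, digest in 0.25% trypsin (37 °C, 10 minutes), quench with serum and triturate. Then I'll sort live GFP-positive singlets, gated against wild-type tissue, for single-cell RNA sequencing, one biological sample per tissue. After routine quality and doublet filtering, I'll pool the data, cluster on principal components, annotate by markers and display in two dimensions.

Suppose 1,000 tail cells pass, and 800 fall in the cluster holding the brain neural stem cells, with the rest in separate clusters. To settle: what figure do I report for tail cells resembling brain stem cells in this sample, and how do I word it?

The obvious figure is 800/1,000, or 80%. The denominator is sorted GFP-positive tail cells that passed filtering, and resemblance means assignment to the same cluster as the brain neural stem cells.

Could stray non-neural cells carried through the sort undo this? Very different cells, such as fibroblasts, keratinocytes or blood cells, can dominate the leading principal components and make two neural populations look close by comparison. To change the figure substantially, they would have to either sit in the shared cluster in large numbers or take up so much of the retained variation that a major difference between tail and brain disappeared.

Neither is likely here. Sorting live singlets against a wild-type gate should keep carryover low, and doublet filtering removes many of the mixed profiles that might bridge cell types. Non-neural cells have distinctive transcriptomes, so they should form their own clusters and be recognized during annotation by collagens, keratins or Ptprc. Clustering also uses many components, so a few spent on contaminants leave others to separate neural populations. Outliers might make groups look closer on the two-dimensional display, but the count does not come from that display.

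Any strays would therefore most likely be among the other 200 cells, where they slightly lower the percentage. For illustration, if 50 were contaminants, excluding them would give 800/950, or about 84%, which tells the same story.

The 80% figure holds. With one biological sample per tissue, I'll give it as a descriptive proportion with the counts, worded as follows: "In this pilot sample, 80% (800 of 1,000) of Sox1-GFP-positive tail cells passing quality control clustered with adult brain neural stem cells, indicating transcriptional resemblance at the clustering resolution used."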